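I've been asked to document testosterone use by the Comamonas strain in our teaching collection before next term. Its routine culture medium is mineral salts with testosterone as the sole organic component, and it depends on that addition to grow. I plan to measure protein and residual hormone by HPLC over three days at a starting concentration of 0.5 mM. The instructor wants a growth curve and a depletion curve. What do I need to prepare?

My first thought is whether the hormone needs a carrier. Some aerobic actinobacteria look inactive on cholesterol, and occasionally on testosterone, until they get a suitable one. Faced with a negative from such a strain, I would work through methyl-β-cyclodextrin, tyloxapol and then extra substrate.

But this culture already lives on testosterone in plain salts. That settles the matter for this pairing, and it fits the general pattern that proteobacteria need no carrier for this steroid. Additional media would contribute nothing to the instructor's two curves.

So I need ordinary controls and sound sampling. I'll prepare duplicate cultures for each day, including day zero, alongside hormone-free cultures for background protein and sterile medium for losses unrelated to cells. I'll extract whole tubes so that any solid or cell-associated testosterone reaches the HPLC, and keep companion tubes for protein.

I'll call it growth on testosterone when the hormone reproducibly falls relative to the sterile tubes and protein rises above background. I'm going to make one batch of the routine medium and use it throughout.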